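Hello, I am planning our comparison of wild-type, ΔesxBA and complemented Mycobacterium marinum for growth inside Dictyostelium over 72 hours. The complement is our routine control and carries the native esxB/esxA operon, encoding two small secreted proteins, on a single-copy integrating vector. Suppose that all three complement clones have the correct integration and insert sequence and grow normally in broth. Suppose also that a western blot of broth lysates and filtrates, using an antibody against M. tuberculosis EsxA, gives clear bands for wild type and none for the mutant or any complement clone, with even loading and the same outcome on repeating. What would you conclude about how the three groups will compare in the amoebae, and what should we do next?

The tempting reading is that complementation has failed, so the complement will grow as poorly as the mutant and must be rebuilt. That requires both a trustworthy blot and a close link between detectable protein in broth and function in amoebae.

Poor recognition by an antibody against another species does not explain the result, because it detects wild-type M. marinum EsxA and the insert encodes the same protein. A simple secretion block should leave protein in the lysate. Loading errors and accidents in individual clones are unlikely given the repeat and three verified clones. The complement therefore very probably contains much less EsxA than wild type in broth, plausibly because the relocated operon lacks transcription normally supplied from upstream.

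Whether it contains too little to work is a separate matter. The blot has an unknown detection limit, and nothing given establishes how much EsxA intracellular growth requires. EsxA and EsxB support secretion of other ESX-1 substrates and damage to the vacuole membrane, and a small body of experimental work suggests that the amount of EsxA recovered from broth is an imperfect guide to that activity. A small supply could be sufficient, and expression may also differ inside the host. Normal broth growth does not help, since ESX-1 is dispensable there.

A silent construct and a weak but functional one therefore both fit the observations. Measuring transcripts would not settle whether there is enough activity, and rebuilding now could spend weeks replacing a usable control. Its routine use modestly favors function, while the infection itself can distinguish the possibilities in 72 hours.

Wild type is expected, with good confidence, to outgrow the mutant. The complement cannot be assumed to follow the mutant: partial or even full rescue is the tentative expectation, with failure a real risk. The next step is to run the infection with the existing three clones beside wild type and mutant. Consistent rescue would establish functional complementation despite EsxA being undetectable in broth, and only a failure to rescue should send the construct back for rebuilding.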